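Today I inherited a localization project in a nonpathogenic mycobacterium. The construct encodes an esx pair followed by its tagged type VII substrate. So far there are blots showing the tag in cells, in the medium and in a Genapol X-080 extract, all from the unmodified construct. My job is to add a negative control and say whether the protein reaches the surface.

My instinct is to swap the motif tyrosine for alanine. But I need a strain that is negative in the extract, and that swap can silence the medium while sparing the extractable pool. Changing both conserved residues is an unproven fix.

I'll remove the two esx genes instead, preserving the promoter and the substrate's ribosome-binding site, coding region, motif and tag. That has a better chance of losing both signals. The precedent is slender and the mechanism unknown, so I have to verify it myself.

What would convince me? I need whole cells, supernatant, extract and leftover pellet from each strain. The deletion must make enough protein that I would notice its export, yet show none in supernatant or extract. I won't demand a buildup. The lysis marker should stay with the cells, and native surface proteins should still extract.

If the tag still comes off, I'll consider chromosomal esx copies, pair-independent export and nonspecific extraction, and test a secretion system mutant. Either way, I'll stain intact bacteria, since extractable protein is not always accessible to antibodies.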